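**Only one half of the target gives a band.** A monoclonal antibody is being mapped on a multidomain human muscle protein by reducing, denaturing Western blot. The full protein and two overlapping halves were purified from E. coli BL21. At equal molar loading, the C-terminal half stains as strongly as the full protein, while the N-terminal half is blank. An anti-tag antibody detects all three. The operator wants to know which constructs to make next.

**Likely cause.** The epitope lies in the C-terminal half. A blank fragment deserves more suspicion when mapping glycan-reactive antibodies on folded glycoproteins. There, a domain can bind despite a negative parent subunit, possibly because construct boundaries alter exposure or glycan processing. That situation calls for testing all domains and confirming glycan knockouts in the intact antigen.

These proteins, however, came from ordinary E. coli and carry no N-linked glycans. They are also probed after unfolding, and one half accounts for the entire signal. The result fits a linear peptide epitope.

**Action.** Continue subdividing the positive half.

1. Make overlapping, tagged pieces of the C-terminal half.
2. Blot equal molar amounts beside the full protein, checking transfer with the anti-tag antibody.
3. Cover the smallest reactive piece with overlapping synthetic peptides and test them for binding.
4. Delete or substitute the identified stretch in the full protein and check that the antibody's band disappears.

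There is no reason to make individual N-terminal domains, run glycosidase digests or mutate glycosylation motifs.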